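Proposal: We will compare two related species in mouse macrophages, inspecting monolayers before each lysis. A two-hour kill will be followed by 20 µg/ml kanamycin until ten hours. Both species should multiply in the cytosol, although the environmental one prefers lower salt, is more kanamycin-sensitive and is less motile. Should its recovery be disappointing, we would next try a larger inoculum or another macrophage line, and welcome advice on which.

Review: Poor recovery usually prompts questions about detached macrophages, but your inspections would reveal those.

Both fallbacks retain hours of contact between the host cells and a substance hostile to the thing being counted. Exclusion by a membrane is seldom absolute, and routine fluid uptake probably lets enough through to hold back a vulnerable organism. Your environmental species is the more vulnerable to kanamycin. It could fail at every inoculum and in every line, and be written off as unable to grow in macrophages.

The first thing to try is removing the maintenance drug, and I would do so from the outset. Seven hours at 20 µg/ml can make one of two equally capable species look deficient, even if that concentration seems nearly harmless in medium. After the kill, wash each well three times with 1 ml of warm medium, take the baseline, and add 500 µl containing no antibiotics, not even penicillin and streptomycin. Plate supernatants then, at intervals and before harvest. If regrowth is substantial relative to lysate counts, strengthen the kill and washes or shorten the incubation before putting any drug back.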